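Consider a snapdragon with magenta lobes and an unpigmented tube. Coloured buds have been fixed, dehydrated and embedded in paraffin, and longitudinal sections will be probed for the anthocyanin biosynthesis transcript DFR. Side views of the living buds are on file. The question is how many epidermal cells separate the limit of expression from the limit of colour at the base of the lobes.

The desired quantity is d = E − P, where E and P are the expression and pigment limits, counted in cells along one epidermis.

E comes from a hybridized section. If P comes from a living bud, their difference also contains errors from curvature, shrinkage and the uncertain cutting plane. These largely cancel if both come from one section. We therefore need a stage at which the section already exists and the colour still does.

Solubility suggests that there is no such stage, since fixative and alcohol ought to extract vacuolar pigment. Yet snapdragon anthocyanin and aurone patterns can remain in embedded tissue, being lost at dewaxing and afterwards. **P should therefore be photographed after sectioning and before wax removal.** The procedure follows.

1. Both regions must be present, so cut through lobe and tube together, then mount and dry. Leave eosin out of any new preparations, as it could conceal colour.
2. P must be credible, so check in unstained brightfield for coloured lobe epidermis, a clear tube and agreement between adjacent sections.
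3. P cannot be recovered later, so image every section in wax at constant exposure and white balance. Record overviews, boundary details, positions and orientations, and review them before proceeding.
4. E must reflect RNA, so dewax and hybridize alongside a sense control, then image the same fields.
5. Alignment must be independent of d, so register on veins and distinctive cells. The displacement of other, unused landmarks estimates the error, e, in cell widths.
6. Mark E and P independently and calculate d in several flowers. When |d| < e, the offset is unresolved.

A resolved offset may reflect timing, because pigment outlives mRNA. The argument also assumes that pigment stays in place, which has only qualitative support. Verify this against fresh tissue before interpreting a few cells. Should a trial section be blank or smeared, P must come from landmarks in the bud photographs.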